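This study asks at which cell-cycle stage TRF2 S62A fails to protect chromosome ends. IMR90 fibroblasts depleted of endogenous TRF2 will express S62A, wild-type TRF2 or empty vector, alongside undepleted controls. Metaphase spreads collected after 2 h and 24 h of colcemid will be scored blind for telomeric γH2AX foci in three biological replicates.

Ser62 lies in the basic domain, where substitutions appear to shorten the roughly four-hour delay before mitotic deprotection. Foci at 2 h therefore cannot be presumed inherited. We will also score untreated interphase nuclei, requiring that depletion raises their foci and wild-type TRF2 suppresses them. Within each assay and replicate, we will calculate the S62A mean minus the wild-type rescue mean. An excess at 2 h with none in nuclei will be classified as accelerated mitotic deprotection, whereas a nuclear excess will mean that some early foci may be inherited.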